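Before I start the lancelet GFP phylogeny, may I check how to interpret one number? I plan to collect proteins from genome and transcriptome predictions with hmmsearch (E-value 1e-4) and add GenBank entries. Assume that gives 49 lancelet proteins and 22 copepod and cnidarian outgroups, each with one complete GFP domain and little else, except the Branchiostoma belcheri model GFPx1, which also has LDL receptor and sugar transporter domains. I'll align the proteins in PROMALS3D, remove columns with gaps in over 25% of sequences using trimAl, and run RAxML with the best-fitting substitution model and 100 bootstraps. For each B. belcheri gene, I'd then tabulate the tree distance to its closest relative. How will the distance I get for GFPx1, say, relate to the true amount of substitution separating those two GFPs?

A tree distance sums the branch lengths between two tips, in expected substitutions per retained site, so what matters is which parts of GFPx1 reach RAxML.

Its LDL receptor and transporter domains might seem likely to inflate that distance. However, they will occupy columns that are gaps in about 70 of 71 sequences, far beyond the 25% cutoff, and trimAl will remove them. RAxML also treats gaps as missing data. Inflation would require foreign residues to be aligned in place of GFP residues, which is unlikely when a complete GFP domain is present. A glance at the domain boundaries will confirm this, even if the fusion itself is an annotation error.

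Trimming may also remove fast-changing loops or ends, lowering the distance slightly relative to the whole domain. With complete domains sharing a conserved fold, most positions should survive, and the model corrects for repeated substitutions reasonably well between close relatives.

The GFPx1 distance should therefore be a reasonable estimate of the true amino acid substitutions per site separating the two GFP domains over the retained columns. It can be tabulated like the others, with no systematic inflation from the extra domains.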